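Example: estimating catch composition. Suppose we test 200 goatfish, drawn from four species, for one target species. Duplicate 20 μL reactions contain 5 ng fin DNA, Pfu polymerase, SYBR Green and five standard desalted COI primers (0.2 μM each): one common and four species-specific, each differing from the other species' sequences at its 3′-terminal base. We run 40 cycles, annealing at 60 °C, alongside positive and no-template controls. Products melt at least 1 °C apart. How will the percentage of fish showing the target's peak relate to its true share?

The percentage showing the target's peak will probably overstate its true share, perhaps greatly, and cannot be used as an estimate of catch composition.

The assay depends on a mismatched 3′ base stopping extension. That works reasonably well with Taq, but Pfu has a 3′→5′ proofreading exonuclease that removes just such bases, and standard desalted primers have no protection against it. When the target's primer anneals to another species' DNA, Pfu can trim the diagnostic base and extend the rest. The resulting product is a good template in later cycles. With abundant mitochondrial DNA and 40 cycles, any initial delay is unlikely to keep it below detection.

The other three specific primers lose their selectivity in the same way, so a fish may yield several products. The 1 °C spacing does not rescue the identification, because a product made by the target's primer on a relative's DNA has the same length and a similar sequence, and may melt at or near the target's position. Competition between products makes the size of the error hard to predict. Duplicates will repeat it, and no-template controls will stay clean, although single-species positive controls may reveal extra peaks.

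We should use a non-proofreading hot-start Taq, or protect the primers with 3′ phosphorothioate linkages, and confirm that each reference species gives only its own peak before testing the 200 fish.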